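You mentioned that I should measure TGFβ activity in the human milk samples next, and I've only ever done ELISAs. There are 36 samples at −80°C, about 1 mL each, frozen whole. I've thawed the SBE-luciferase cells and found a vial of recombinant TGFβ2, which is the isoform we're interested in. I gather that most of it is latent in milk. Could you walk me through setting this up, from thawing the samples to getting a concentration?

Assay each sample untreated (active TGFβ) and acidified (total), piloting three first.

1. Seed 20,000 cells per well in 96-well plates overnight.
2. Thaw milk on ice, spin cold (10,000 g, 10 minutes), and aliquot the liquid beneath the fat.
3. Add 20 µL 1 M HCl per 100 µL. After 10 minutes, neutralize with 20 µL 1.2 M NaOH/0.5 M HEPES and check the pH. Treat a buffer blank identically.
4. Dilute 1:10, 1:30 and 1:100 in serum-free medium with 0.1% BSA.
5. Apply duplicates alongside TGFβ2 standards (5 to 2,000 pg/mL), reading luciferase and viability after 18 hours.
6. Interpolate from a four-parameter curve and multiply by the dilution, including 1.4 for acidification.

Other isoforms also signal, so include wells with enough TGFβ2-specific neutralizing antibody to silence a comparable dose of standard. Convert readings with and without antibody to concentrations, then subtract to estimate TGFβ2's share.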